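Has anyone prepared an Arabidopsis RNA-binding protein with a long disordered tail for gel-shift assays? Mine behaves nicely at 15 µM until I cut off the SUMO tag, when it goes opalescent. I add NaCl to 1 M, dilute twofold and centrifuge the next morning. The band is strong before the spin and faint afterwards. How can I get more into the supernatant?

You are probably pelleting condensates. Some, including yeast Edc3 and Pat1, ignore salt and glycerol and form below 1 µM, so twofold dilution achieves little. Those dissolve in arginine, more easily when an hour old than a day old.

Make a fresh digest and, within an hour of opalescence, try 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at constant protein concentration. Compare equal volumes before and after spinning, and keep the lowest effective dose in subsequent buffers. Your protein may behave differently, so confirm recovery and RNA binding.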